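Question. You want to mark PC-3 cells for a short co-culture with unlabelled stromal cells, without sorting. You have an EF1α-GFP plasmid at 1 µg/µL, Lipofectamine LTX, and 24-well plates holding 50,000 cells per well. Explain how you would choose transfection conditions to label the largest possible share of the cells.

Model answer. A demand for the maximum tempts one to supply the key ingredient lavishly. However, excess often brings interference that outweighs its benefit. Lysine hydrochloride, used to quench glutaraldehyde, forms coloured product more slowly in great excess, probably owing to the accompanying salt.

Plasmid probably brings its own interference by activating DNA sensors that suppress expression. A standard 1 µg would leave most PC-3 cells dark, to be mistaken for stroma.

This line gives more positive cells with about a tenth of that dose. I would start at 0.1 µg with 2.75 µL of lipid, and compare 0.05, 0.25, 0.5 and 1 µg in triplicate, without scaling the lipid or adding carrier. After checking positive fraction, brightness and viability at 24 and 48 hours, I would select the lowest dose giving maximal labelling.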